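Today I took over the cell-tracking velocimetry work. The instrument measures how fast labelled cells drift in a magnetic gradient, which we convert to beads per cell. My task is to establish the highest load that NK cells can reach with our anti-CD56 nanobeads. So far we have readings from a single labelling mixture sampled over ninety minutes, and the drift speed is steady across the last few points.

That steady speed might represent just half the attainable load. Good binders may be a minority that gets exhausted while most beads still float free, so waiting is unlikely to help. The mechanism is unproven, but I can test the limit directly. I will label for 30 minutes at 4°C, pellet, replace the supernatant with fresh beads, and repeat, tracking washed samples after one to five rounds. CD56-negative cells will reveal background, and one incubation of equal total dose and time will show whether replacement matters. The maximum is where new beads stop raising the corrected load.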